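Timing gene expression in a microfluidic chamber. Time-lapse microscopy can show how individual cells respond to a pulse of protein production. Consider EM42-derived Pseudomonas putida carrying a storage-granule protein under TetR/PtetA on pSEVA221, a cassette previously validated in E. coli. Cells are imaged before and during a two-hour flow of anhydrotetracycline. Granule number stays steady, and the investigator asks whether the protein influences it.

A quick verdict of "no effect" would treat the early frames as an unexpressed control. They may show cells already making the protein at nearly full rate. Tet regulation that works in E. coli can disappear in P. putida, and a low-copy backbone does not prevent this. For this combination, the working expectation is about 1-fold induction, so the pulse may have changed nothing.

Validate the switch before interpreting the images. Place GFP in the identical cassette and vector, and examine both hosts at zero, one and two hours, with and without 0.5 µM inducer. Use cytometry or fixed microscope settings, and include empty-vector cells. Normalising each cell to its first frame would conceal a bright starting state.

Compute (induced − empty)/(uninduced − empty) from median intensities. Bright, coincident distributions with a ratio near one indicate constitutive expression. A pulse experiment then requires changing or retuning the regulator.

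Complete loss of control has little independent support, and other designs bearing the same name are inducible in this species. Each construct therefore needs its own test.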